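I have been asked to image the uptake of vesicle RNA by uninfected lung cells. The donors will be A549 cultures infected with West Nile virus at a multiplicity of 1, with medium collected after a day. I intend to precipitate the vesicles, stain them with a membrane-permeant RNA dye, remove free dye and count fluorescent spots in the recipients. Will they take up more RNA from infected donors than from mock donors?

My dye cannot distinguish host RNA from viral RNA, which will also precipitate. Heating alone would remove detectable infectivity yet leave traces that might stain. Heating with RNase present makes pellet viral RNA undetectable by endpoint RT-PCR in A549 medium, for the West Nile strain where this is established. Host RNA persists, though losses are unmeasured, so my counts will describe treated vesicles. I will give clarified infected and mock media 1 U/mL RNase A at 56°C for 30 minutes before precipitation, confirm inactivation by plaque assay, and stain only preparations that test negative for viral RNA.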